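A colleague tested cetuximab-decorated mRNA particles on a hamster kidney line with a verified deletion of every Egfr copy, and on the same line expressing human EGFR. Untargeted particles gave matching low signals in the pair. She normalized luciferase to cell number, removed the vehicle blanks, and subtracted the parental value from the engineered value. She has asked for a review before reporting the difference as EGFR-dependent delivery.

The Egfr deletion is what makes this parental line a sound control. Hamster cells that retain the gene may take up cetuximab-coated particles through their own EGFR, in which case background has to be measured by competing with free antibody in each line. Her parental cells have no such receptor for the antibody to recognize. The matching signals from untargeted particles also indicate that the two lines have similar nonspecific uptake. Her subtraction therefore measures what she says it does, and she can report the result as planned.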